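Dear student,

A tube of fluorescent nucleotide can hold impurities that run level with genomic DNA on agarose. Anyone measuring DNA nicks by the brightness of that band then counts stray dye as incorporated label, however sharp the band appears.

Plasmid that has escaped packaging into lipid particles hides in a similar way. Under capillary conditions that work for mRNA, it moves with the particles, and packaging seems complete. Each method gives two things one address.

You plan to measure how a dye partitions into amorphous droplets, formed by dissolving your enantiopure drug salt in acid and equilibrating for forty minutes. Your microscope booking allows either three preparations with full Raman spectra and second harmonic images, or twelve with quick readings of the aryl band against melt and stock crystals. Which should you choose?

The quick route also trusts one address, and twelve visits won't reveal who shares it. Droplets are your labeled DNA or loaded particles, while the unseen companion is a polymorph with the melt's band position. It can preserve the round shape too, so you could publish a liquid's partition coefficient for partly crystalline material.

Take the three preparations. A melt-like band weighs only against crystals you have referenced, whereas second harmonic light reveals enantiopure crystals directly. Examine wet droplets and any precipitate separately, from mixing through forty minutes. Turn the polarization, identify residual salt by Raman, and exclude dye fluorescence by requiring a narrow peak at half the excitation wavelength. Use only samples that lack order and match the melt throughout.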